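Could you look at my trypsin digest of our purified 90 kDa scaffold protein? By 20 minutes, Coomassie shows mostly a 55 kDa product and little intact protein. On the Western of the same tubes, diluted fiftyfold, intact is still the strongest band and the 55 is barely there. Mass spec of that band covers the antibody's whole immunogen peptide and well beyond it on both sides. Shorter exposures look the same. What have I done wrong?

Probably nothing is wrong with the digest. My best bet is that the 55 kDa product gives much less Western signal per molecule. An antibody can detect a protein and its fragments with very different efficiencies, even on a denaturing blot where all retain the whole epitope, so trust the Coomassie for the extent of cleavage. The mass spec argues against simple loss of the epitope, and the shorter exposures argue against detector saturation.

The cause is not always clear. A fragment can transfer and bind quite differently from its parent, especially if trypsin has removed the region that sticks best to the membrane. Alternatively, a protease-resistant core may partly refold on the membrane and hide its epitope. It is also possible that the band is a mixture, in which a minority retains the immunogen region and supplies those peptides, since coverage does not tell you what fraction of molecules carries a sequence.

To separate these, run the zero and 20 minute samples at the Coomassie loading, alongside your diluted ones, and transfer onto two stacked membranes. Stain the gel afterwards and both membranes for total protein, then probe. If the 55 remains in the gel, transfer for longer with about 0.02% SDS. If it reaches the second membrane or disappears, use 0.2 µm PVDF, a shorter transfer and 20% methanol without SDS. Drying the membrane before rewetting and blocking also reduces losses during washes.

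If the 55 is plentiful on the membrane but barely reacts, treat a duplicate with 6 M guanidine hydrochloride for 30 minutes, rinse, block and probe. Recovery points to masking. Otherwise, compare the intensities of the immunogen peptides with core peptides in both bands, as depletion in the 55 would reveal a mixture.

Include a twofold dilution series of undigested protein too, because even your diluted sample could saturate antibody binding, which shorter exposures cannot fix. For numbers, I would simply quantify the Coomassie gel, dividing each band by its sequence-calculated mass for approximate molar proportions. If you need a Western, use an antibody to another part of the core, and check it against a Coomassie gel of the same digest before reading its bands as proportions, since it may have its own bias.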